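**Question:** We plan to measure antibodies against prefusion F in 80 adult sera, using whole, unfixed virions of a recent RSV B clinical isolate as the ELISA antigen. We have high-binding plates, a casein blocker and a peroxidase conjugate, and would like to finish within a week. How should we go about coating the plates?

**Best answer:** Your assay needs a protein to keep one particular shape while it waits to be used. Waiting temperatures tend to be picked by habit, yet either heat or cold can remove the most delicate part of a preparation and leave the rest looking fine. Plant biochemists meet this when they heat raw biomass digests to stop an enzyme and lose antibody signal for certain soluble sugars, probably because attached proteins precipitate. Identically heated controls conceal the loss.

Your delicate part is prefusion F, and the habitual choice would be a night in the fridge. If that depleted it, you would probably underestimate prefusion-specific antibodies across all 80 sera.

Many RSV clinical isolates are in fact less stable at 4 °C than at 20 °C, though nobody knows why. A sensitive one can lose much of its prefusion signal in a day with total F unchanged.

As a starting point, coat in PBS for one to two hours at a controlled 20 °C, block, and use the plates immediately. Don't refrigerate blocked plates. On every plate, include triplicate wells with AM22 for prefusion F and with palivizumab for total F.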